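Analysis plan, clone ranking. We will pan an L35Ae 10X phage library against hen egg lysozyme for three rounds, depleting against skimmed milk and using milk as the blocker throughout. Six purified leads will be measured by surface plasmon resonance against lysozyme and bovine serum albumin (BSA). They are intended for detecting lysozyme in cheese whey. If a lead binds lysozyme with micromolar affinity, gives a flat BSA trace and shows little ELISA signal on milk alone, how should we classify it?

The usual reading would be "selective", but BSA cannot reveal binding to α-lactalbumin, lysozyme's relative in milk. Such clones can bind purified, immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme despite milk depletion, and low background is no established guide.

We will therefore flow each lead at 0.078–10 µM over lysozyme, bovine α-lactalbumin and BSA, and compare affinities. Because the native form might behave differently, we will also test whether soluble α-lactalbumin, at whey's calcium level, competes for lysozyme binding. Only leads that discriminate against that form will be classified as selective.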